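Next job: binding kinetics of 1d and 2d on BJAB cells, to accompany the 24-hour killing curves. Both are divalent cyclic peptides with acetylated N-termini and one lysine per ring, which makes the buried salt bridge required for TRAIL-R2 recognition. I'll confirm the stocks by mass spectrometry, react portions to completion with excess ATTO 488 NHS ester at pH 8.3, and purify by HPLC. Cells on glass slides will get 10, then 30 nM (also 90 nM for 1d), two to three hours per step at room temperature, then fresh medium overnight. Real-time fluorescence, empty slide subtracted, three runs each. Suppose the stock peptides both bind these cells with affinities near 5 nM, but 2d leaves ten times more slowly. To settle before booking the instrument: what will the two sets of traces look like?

The traces report on the labelled molecules, so I need to work out where the dye ends up. NHS esters at pH 8.3 acylate free amines. The N-termini are acetylated, which leaves the single lysine in each ring, and driving the reaction to completion will modify both.

Would that alter binding enough to matter? A dye on an exposed side chain away from the interface often costs little. This lysine, however, makes the buried salt bridge required for recognition. Acylation turns its positive ammonium group into a neutral amide and attaches a bulky fluorophore where the receptor needs to fit. Divalency cannot compensate, because neither ring is left intact. HPLC will remove any unreacted or singly labelled peptide that could still bind, and the stock mass spectra only vouch for the starting material.

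The 5 nM affinities and tenfold difference in off-rate therefore belong to molecules that won't be in the dish. I expect the conjugates to bind far too weakly to register at 10 to 90 nM, and their traces could not explain killing curves obtained with the unmodified peptides.

The labelling has to change before I book. I'll have both peptides made with an azide or alkyne on the linker, away from the binding rings, and attach one dye by click chemistry so that the lysines stay free. Then I'll check that each conjugate kills about as well as its parent and that unlabelled peptide competes for its binding. Those versions should be able to reveal the slower release of 2d.

As currently planned, both sets of traces will lie close to baseline in all three runs, with at most small nonspecific shifts at each addition. There will be no receptor-dependent rise, no meaningful overnight decay, and no kinetic difference to measure between 1d and 2d.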